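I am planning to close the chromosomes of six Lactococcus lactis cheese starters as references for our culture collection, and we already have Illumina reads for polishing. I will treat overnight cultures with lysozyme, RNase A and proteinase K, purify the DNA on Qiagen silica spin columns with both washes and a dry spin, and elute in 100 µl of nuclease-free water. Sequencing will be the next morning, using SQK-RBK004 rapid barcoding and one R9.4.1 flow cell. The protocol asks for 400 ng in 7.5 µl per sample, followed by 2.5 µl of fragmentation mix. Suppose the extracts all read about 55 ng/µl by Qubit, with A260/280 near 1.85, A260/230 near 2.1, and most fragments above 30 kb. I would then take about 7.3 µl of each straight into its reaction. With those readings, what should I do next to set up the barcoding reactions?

At 55 ng/µl, your 7.3 µl supplies about 400 ng, so the amount fits within the allowed volume. Because that figure comes from Qubit, residual RNA is unlikely to be inflating it much. Concentrating the extracts would gain you nothing.

You will be making nearly three quarters of each reaction from eluate, so any inhibitor would arrive with little dilution. Your absorbance ratios argue against substantial protein or guanidine carryover. They would not reveal ethanol, but the dry spin addresses that, and eluting in water adds no EDTA to bind the magnesium the transposase needs. Water is less protective than buffer for long storage, which hardly matters for one night in the refrigerator. Another cleanup of each extract would cost DNA and possibly length, with no identified contaminant to remove.

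Will the reads be long enough to close the chromosomes? The transposase makes molecules available for sequencing by cutting them, so your reads will be shorter than the starting fragments. At the specified ratio of DNA to mix, though, material mostly above 30 kb should leave plenty of reads spanning the insertion sequences and roughly 5 to 6 kb ribosomal operons of Lactococcus. Six chromosomes total only about 15 Mb, so even 1.5 Gb would give around hundredfold average coverage, less the share taken by plasmids. An unusually long duplication or repeated prophage might resist assembly, but nothing in these readings predicts one, and your Illumina data will handle most remaining base errors.

I would go straight ahead. Mix each extract gently, take 7.3 µl, bring it to 7.5 µl with nuclease-free water and add 2.5 µl of fragmentation mix, using a different barcode for each strain. Incubate for one minute at 30°C and one minute at 80°C, cool, and continue with pooling and adapter attachment as the protocol directs. I am confident that these extracts are suitable, and I expect most or all of the six chromosomes to close from a normal run.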